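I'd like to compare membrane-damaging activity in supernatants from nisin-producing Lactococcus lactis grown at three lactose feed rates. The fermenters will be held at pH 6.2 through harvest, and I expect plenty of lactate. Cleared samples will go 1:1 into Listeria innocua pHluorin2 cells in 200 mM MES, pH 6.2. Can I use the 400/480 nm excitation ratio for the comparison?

Yes, the ordinary ratio suits these samples. It becomes unreliable when lactate-rich supernatant is also acidic, around pH 4–4.5, because such samples can dim the sensor and abolish its two excitation peaks even in strong MES. Your fermenters deliver broth at pH 6.2, the same as the assay buffer. The problem requires low pH, so abundant lactate is no reason to add NaOH or change the readout.

Mix the supernatants with the sensor as planned and incubate for 30 minutes. Include medium at the same pH as the intact-cell reference, and permeabilized cells as the fully damaged reference. Collect emission at 520 nm, then divide the signal excited at 400 nm by that excited at 480 nm. Damage lowers cytoplasmic pH, which lowers the ratio.

Run a dilution series of each harvest, since undiluted samples might all give the maximum response. Compare the feed rates by how far each supernatant can be diluted while still bringing the ratio halfway from the intact to the damaged reference.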